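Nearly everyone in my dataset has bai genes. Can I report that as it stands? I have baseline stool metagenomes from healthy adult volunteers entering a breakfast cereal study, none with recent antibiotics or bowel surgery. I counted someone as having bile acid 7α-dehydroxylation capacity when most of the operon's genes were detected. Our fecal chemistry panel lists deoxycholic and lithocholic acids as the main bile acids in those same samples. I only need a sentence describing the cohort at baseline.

You can report it. Most healthy adults carry this pathway, so widespread detection is what you should expect.

Near-universal positivity deserves suspicion in people who may have lost the producers, such as patients with short bowel syndrome. Their stool can contain almost exclusively primary bile acids while still giving hits to baiA, baiB, baiCD, baiF and baiH, probably from similar enzymes in other organisms. Those five make a majority, so a rule like yours would overcall. In that setting, the decision should rest on baiE, supported by baiG or baiI.

Your positive samples are dominated by deoxycholic and lithocholic acids, which are the products of the reaction. That is independent evidence that these communities perform it, and there is no mismatch between genes and chemistry to explain.

Keep your calls, and give the proportion positive along with your references, alignment thresholds and detection rule. A suitable sentence is, "Bile acid 7α-dehydroxylation capacity was detected in nearly all participants, consistent with their fecal bile acid profiles." Describe the remaining samples as not detected.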